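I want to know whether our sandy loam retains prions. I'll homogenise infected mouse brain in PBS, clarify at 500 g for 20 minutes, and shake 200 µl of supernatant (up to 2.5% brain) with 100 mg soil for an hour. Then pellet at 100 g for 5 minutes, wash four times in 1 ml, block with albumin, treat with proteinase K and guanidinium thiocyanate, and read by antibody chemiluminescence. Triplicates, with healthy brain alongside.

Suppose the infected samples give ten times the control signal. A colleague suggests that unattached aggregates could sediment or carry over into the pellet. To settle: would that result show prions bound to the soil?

Your antibody reports prion protein that survives proteinase K and is then exposed by guanidinium, wherever it sits in the sample. Healthy brain on the same soil accounts for undigested normal protein, nonspecific antibody binding and soil-generated light. Quenching by soil would tend to hide signal. A tenfold excess therefore means that disease-associated protein stayed with the pellet, and the question is whether it could do so without binding.

Suppose the soil bound nothing. Free aggregates would have to sediment at 100 g for 5 minutes, having already stayed suspended at 500 g for 20 minutes, which is twenty times the product of force and time. With comparable liquid depths, anything that settles readily in the gentle spin has already been removed. Smaller material might pellet slightly, but would have to do so again after every resuspension. Trapped liquid does no better. If roughly 50 µl remains each time, four 1 ml washes dilute it about 100,000-fold. Without binding, you would expect a signal near the healthy control.

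The remaining possibility is that much larger aggregates form during the hour of shaking, or that protein sticks to the tube. Clumps would need to form in quantity and survive all four washes, which is unlikely in a clarified homogenate over that time. The tube wall offers far less surface than 100 mg of loam, and competes for protein poorly on that basis. Running infected supernatant without soil would be a cheap check on both, although I would expect it to show little.

So yes, that result would be good evidence that prion protein bound to your sandy loam and resisted washing under these conditions. Your clarification spin and washes make your colleague's explanation unlikely. The tenfold ratio would not tell you what fraction of the input bound, or whether it remains infectious.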